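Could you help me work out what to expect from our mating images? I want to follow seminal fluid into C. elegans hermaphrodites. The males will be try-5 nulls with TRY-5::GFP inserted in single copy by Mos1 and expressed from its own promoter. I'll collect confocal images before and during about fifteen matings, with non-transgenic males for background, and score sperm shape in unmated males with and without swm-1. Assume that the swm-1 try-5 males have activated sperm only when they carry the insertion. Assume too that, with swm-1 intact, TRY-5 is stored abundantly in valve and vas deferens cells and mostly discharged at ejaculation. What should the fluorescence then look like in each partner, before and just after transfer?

Before mating, you should see bright GFP in the male's valve and vas deferens cells, probably in secretory globules, with little or none around the sperm stored in the seminal vesicle. The hermaphrodite should show only background. Just after transfer, those male cells should be markedly dimmer, with some residual signal, and the hermaphrodite should have new, diffuse fluorescence in the uterus, starting near the vulva and spreading around the transferred sperm and any embryos.

This follows from the protein being stored in cells and then discharged into seminal fluid. During ejaculation, you may catch it moving along the vas deferens lumen and out through the cloaca. The hermaphrodite has no transgene, so new uterine signal above that seen after mating with non-transgenic males comes from her partner. It will probably look fainter than the male's stores because it spreads through a larger volume. Gut granules will autofluoresce in both partners throughout.

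A GFP tag could in principle spoil folding or secretion, but your sperm scoring addresses that. The swm-1 try-5 males have activated sperm only with the insertion, so the fusion supplies active TRY-5 that reaches sperm. With single-copy expression from its own promoter, that makes it a sound reporter here.

Keep the imaging settings fixed and capture the uterus promptly after transfer, before the fluid disperses or is expelled.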